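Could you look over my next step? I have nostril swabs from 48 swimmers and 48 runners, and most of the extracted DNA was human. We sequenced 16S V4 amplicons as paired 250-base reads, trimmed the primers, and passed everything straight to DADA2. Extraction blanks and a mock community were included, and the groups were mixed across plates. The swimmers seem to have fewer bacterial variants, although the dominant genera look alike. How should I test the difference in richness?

You can use a standard amplicon analysis. Host removal becomes a concern for richness when host-rich shotgun reads are aligned to a human genome and the matches are discarded. In that setting, very-sensitive-local Bowtie2 with unpaired mates can reduce Sylph species counts by about two-thirds while barely changing composition. Your reads are amplicons that went straight into DADA2. No host alignment shaped your counts, so you have no filter settings to compare.

1. Check read retention through quality filtering, denoising, merging and chimera removal. Use the same settings for both groups.
2. Assign taxonomy, and remove mitochondrial, chloroplast and other nonbacterial variants as usual.
3. Use the blanks to identify likely reagent contaminants, which matter in swabs with little bacterial DNA. Confirm that the mock community yields its expected members without many extras.
4. Plot rarefaction curves and choose a common depth at which most have flattened. Record how many samples from each group fall below it.
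5. Subsample repeatedly to that depth and average the observed variant count for each person. Calculate Shannon diversity as well. Avoid estimators that rely on singletons, since DADA2 normally discards them.
6. Regress richness on sport, including plate and any covariates chosen in advance, such as age and recent antibiotic use. Inspect the residuals and transform the counts if needed.
7. Report the difference with its confidence interval, and check that it is stable at another reasonable depth. Call the outcome variant richness, because V4 often cannot separate species.

Similar dominant genera are quite compatible with different numbers of rare variants. If the difference survives these ordinary checks, report it as an association between sport and nasal bacterial richness.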